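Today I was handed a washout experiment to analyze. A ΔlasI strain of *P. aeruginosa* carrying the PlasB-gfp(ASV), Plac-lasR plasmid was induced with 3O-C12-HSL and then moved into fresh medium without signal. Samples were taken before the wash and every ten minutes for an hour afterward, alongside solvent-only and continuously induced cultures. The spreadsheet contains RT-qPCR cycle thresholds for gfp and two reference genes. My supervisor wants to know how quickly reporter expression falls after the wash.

Would a lingering reporter distort this? It would if I were reading fluorescence. GFP(ASV) can have a half-life of roughly six hours in this species, leaving cells bright long after transcription drops. But my measurements are of RNA, and the protein's lifetime doesn't enter into them. I can use ordinary relative quantification.

I'll subtract the mean reference Ct from the gfp Ct, subtract the corresponding prewash difference, and plot 2^(−ΔΔCt) against time. As usual, I'll check amplification efficiencies, reference stability and controls without reverse transcriptase. Then I'll report when the transcript falls halfway to the solvent baseline, if it does within the hour.

The host also keeps chromosomal lasR, so I'm not relying on Plac-lasR, which can fail to provide receptor. Labs get differing results with these constructs, and I'll confirm induction against the solvent samples. Calling the starting dose saturating would take a pilot from about 1 nM to 10 µM or beyond, but I only need the decline from its observed level. I'll go ahead with no correction for GFP decay.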